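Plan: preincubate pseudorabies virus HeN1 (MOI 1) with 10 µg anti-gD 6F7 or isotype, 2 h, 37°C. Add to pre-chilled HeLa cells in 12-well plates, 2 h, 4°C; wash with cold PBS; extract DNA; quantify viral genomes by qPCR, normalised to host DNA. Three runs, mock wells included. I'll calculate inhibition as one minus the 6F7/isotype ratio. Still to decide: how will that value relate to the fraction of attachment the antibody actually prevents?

My qPCR will count every viral genome left in the extract, so I need to ask what survives the wash. Cold PBS leaves virus bound through gC to heparan sulfate, as well as virus engaging receptors through gD. But gC-mediated binding is real attachment. If 6F7 blocks gD and leaves those virions tethered, low inhibition is the correct answer to my question. Chilling largely prevents entry, so later steps shouldn't contribute.

Incidental sticking is different. Virions or free viral DNA could remain on cells or plastic, and lysis in the well would collect them. Uninfected mocks can't reveal this, and host DNA normalisation won't remove it. If it is equal in both arms, measured inhibition is true inhibition multiplied by the fraction of isotype signal that is real attachment. A 10% background would turn 80% into 72%, whereas halving the effect would take a background of half the signal. With a confluent, well-washed monolayer rich in heparan sulfate, that seems unlikely. Virus in cell-free wells would give me a rough check on the plastic.

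What else does preincubation do? Two hours at 37°C may cost some infectivity and lose some virus to the tube, but both arms share those losses. Bivalent 6F7 could also aggregate virions, which the isotype wouldn't do. However, 10 µg is roughly 40 trillion IgG molecules against a dilute inoculum, which favours coating individual particles over bridging them.

I would therefore read one minus the ratio as a reasonable estimate of the fraction of total attachment prevented under these conditions, probably slightly low because of background. It doesn't measure the fraction of gD–receptor binding blocked or infectivity neutralised, so a small value would be compatible with 6F7 acting strongly after initial attachment.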